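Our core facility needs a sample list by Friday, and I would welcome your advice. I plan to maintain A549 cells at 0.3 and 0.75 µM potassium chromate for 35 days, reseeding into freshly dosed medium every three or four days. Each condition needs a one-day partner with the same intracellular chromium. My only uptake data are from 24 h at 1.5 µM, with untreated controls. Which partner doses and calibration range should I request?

Ask for two rounds of analysis, with the long exposures first, and leave the partner doses open until those results arrive.

The tempting shortcut is to scale your existing reading upward, reasoning that trapped Cr(III) builds until division offsets uptake. That can overshoot five- to sevenfold. Continuously treated, passaged A549 cells may hold only about one third of their first-day concentration, even when they grow poorly. Why is unknown, and the supporting evidence is sparse, so check it under your own conditions.

**Begin with a two-week pilot.** Submit both conditions and controls on days 7 and 14, extending the pilot if levels are still moving. Use one harvest density, one medium volume and one delay after dosing throughout. Count and size the cells, then divide the chromium amount by their combined volume.

**Give the facility a provisional range.** Allow 60–100 times the external concentration for prolonged exposure, or roughly 20–30 and 45–75 µM inside your cells. Allow about 260 times for a single day. Standards equivalent to 5–400 µM intracellular chromium, converted for your digest volume and cell number, should suffice.

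**Calculate each partner separately.** Multiply 1.5 µM by that condition's plateau and divide by your existing 24 h burden, removing control background from both. Expect answers near 0.1 and 0.25 µM.

**Use the second round to refine them.** Try 0.05, 0.1, 0.18, 0.25, 0.4 and 0.75 µM for one day, harvested as densely as the pilot, and interpolate. You are working well below your tested dose, and equal density may push the answers upward.

**Add confirmation samples.** List sister cultures from every arm for day 35. Include cells taken one day after reseeding and just before the following feed to look for peaks, along with spent medium to show whether chromate is running low.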